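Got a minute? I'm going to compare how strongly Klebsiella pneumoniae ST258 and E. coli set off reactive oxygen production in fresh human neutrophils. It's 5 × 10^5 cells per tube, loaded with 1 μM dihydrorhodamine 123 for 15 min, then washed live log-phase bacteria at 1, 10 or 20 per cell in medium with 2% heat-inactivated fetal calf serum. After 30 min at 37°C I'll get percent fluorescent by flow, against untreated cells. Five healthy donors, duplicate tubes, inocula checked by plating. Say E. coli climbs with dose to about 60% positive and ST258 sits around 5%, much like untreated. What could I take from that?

One question is whether 30 minutes could miss a slow response. Neutrophils activate their oxidase within minutes of engaging bacteria, and oxidized rhodamine accumulates, so the reading sums activity over the incubation. For timing to explain the gap, ST258 would need to leave almost every cell untriggered for half an hour, even at 20 bacteria per cell, and then catch up. Some later response is possible, but such a lag would itself mean much weaker stimulation. The dose-dependent E. coli signal shows that the cells, probe and window work.

The serum matters more to the scope of the result. Heat-inactivated calf serum at 2% offers essentially no complement opsonization, and encapsulated Klebsiella is poorly bound and ingested without opsonins. Both organisms face the same conditions, so this would be a real biological explanation for the difference, although the gap could narrow in fresh human serum.

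The reasonable conclusion is that this ST258 isolate triggers little or no detectable oxidative burst within 30 minutes under essentially non-opsonizing conditions, while the E. coli strain triggers a strong, dose-dependent one. That does not distinguish escaping recognition from active suppression. Measuring uptake and testing whether ST258 blunts the response to a second stimulus would help separate them.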